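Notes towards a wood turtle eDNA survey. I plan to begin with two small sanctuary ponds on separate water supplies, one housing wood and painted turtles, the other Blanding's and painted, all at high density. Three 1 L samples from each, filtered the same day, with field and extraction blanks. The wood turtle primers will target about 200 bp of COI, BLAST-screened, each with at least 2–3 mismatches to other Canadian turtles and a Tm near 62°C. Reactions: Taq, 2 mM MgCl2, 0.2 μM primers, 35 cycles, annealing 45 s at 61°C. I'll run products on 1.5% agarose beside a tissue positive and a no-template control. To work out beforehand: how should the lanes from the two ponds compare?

Painted turtles live in both ponds, so the contrast we're drawing is wood against Blanding's, with separate supplies preventing DNA from flowing between them. Let's follow a sample through.

Bottles, funnels and forceps can carry DNA between ponds, but routine decontamination makes that unlikely, and our blanks check for it. The filter concentrates humic inhibitors along with cells, and extraction loses some DNA. To erase a band, though, those effects would have to overwhelm a litre's worth of multicopy mitochondrial target from a crowded pond. With same-day filtration and a short amplicon, we should have room to spare.

Now the tube. Magnesium stabilizes mismatched primers as well as matched ones, so could we amplify Blanding's or painted turtle DNA? At an ordinary 2 mM, with modest primer concentration and annealing just below the Tm, two or three mismatches should sharply reduce priming, especially near the 3′ end. Both primers must misprime to start a product, and Taq has no proofreading activity to trim the mismatches away. Concentrated tissue DNA might occasionally get through, but dilute pond DNA is unlikely to yield a visible band in 35 cycles, and our second pond tests exactly that. Any primer dimers will run well below 200 bp on this gel.

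We therefore expect a band at about 200 bp in the three wood turtle pond lanes, level with the tissue positive though perhaps fainter. The three Blanding's and painted pond lanes should lack that band, as should the blanks and the no-template control.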